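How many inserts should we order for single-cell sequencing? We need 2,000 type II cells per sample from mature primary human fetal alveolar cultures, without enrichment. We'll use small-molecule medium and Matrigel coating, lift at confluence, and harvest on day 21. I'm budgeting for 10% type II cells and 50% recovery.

Your arithmetic assumes a fully built population, but your protocol leaves growth conditions at the earliest opportunity. Cells that expand late can be left underrepresented when conditions change to favour maturation.

The 10% figure belongs to cultures kept submerged for one to two weeks. Type II cells gather on an already closed type I-like sheet, possibly their niche, and lifting at confluence yields fewer. You would pay to sequence samples that miss your target.

Keep the inserts submerged until day 14 to build the population, then air-lift for seven days to mature junctions and surfactant production. At 10% and half recovered, you need 40,000 cultured cells per sample. Treat that as provisional, since lots may differ. Run a pilot on this schedule, count HTII-280+ cells per finished insert, and divide 4,000 by that count to get inserts per sample.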